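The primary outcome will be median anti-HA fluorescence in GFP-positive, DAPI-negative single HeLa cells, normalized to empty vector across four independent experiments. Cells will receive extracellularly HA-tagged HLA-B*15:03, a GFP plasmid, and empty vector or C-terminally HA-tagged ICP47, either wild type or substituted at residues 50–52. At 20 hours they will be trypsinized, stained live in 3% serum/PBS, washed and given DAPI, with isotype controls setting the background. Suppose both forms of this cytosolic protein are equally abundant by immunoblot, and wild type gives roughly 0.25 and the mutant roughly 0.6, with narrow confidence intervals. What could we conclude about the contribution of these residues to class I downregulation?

Both ICP47 and the class I reporter carry HA, but antibody cannot reach cytosolic ICP47 in intact cells, and the DAPI gate excludes leaky ones. The signal therefore reports surface HLA-B*15:03. Wild type lowers it by about 75% and the mutant by about 40%, so the mutant retains roughly half the reduction. Equal abundance argues against poor expression as the cause, and the narrow intervals separate the mutant from both wild type and empty vector. These percentages describe surface expression, which need not scale linearly with TAP inhibition. We would conclude that residues 50–52 are needed for full downregulation of this allotype, but that substantial activity survives their substitution.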